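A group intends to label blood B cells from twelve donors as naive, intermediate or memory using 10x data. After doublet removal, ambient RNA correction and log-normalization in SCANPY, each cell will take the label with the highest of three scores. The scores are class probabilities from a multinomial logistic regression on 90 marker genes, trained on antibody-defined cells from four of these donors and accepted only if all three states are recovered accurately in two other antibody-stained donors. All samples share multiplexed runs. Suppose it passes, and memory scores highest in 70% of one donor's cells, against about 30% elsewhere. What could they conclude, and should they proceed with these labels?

Taking the highest of three scores is meaningful only if the scores share a scale. Separately averaged marker sets would not, but probabilities from one multinomial model are fitted jointly and sum to one, so no state wins merely because its markers are abundant. The training labels come from antibodies, which avoids defining and testing the states with the same transcripts.

The next matter is whether something other than cell composition could move one donor from 30% to 70%. A run effect is a poor explanation because the donors share multiplexed runs, and hence capture chemistry and sequencing. Doublets and ambient transcripts could blur the markers, but both have been addressed, and residual ambient RNA is shared by the donors in a pool. Library size can still vary between donors, although normalization reduces its influence, and a modest remainder would mainly move borderline cells. It is unlikely to produce a gap of forty percentage points.

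Donors also differ in genotype and immune history, so a model trained on four might have learned their peculiarities. The two held-out donors test that possibility. Because all three states must be recovered accurately, passing also excludes a model that routinely absorbs intermediate cells into the memory class. Two donors cannot guarantee accuracy in every person, and an unusual activated or clonally expanded population could receive the memory label as its nearest match. With 90 genes contributing, however, that would most plausibly reflect a real abundance of memory-like cells, which bears on the biological explanation without undermining the labelling method.

The figure is also a proportion. It could arise from more memory cells or from fewer naive cells, and a single donor cannot establish whether age, infection or anything else is responsible. Memory fractions vary widely among people, so 70% is high but credible.

The supported conclusion is that this donor's sampled B cells are markedly enriched for the memory phenotype relative to the other eleven, with cause and absolute numbers left open. The group should proceed with the labels as planned.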